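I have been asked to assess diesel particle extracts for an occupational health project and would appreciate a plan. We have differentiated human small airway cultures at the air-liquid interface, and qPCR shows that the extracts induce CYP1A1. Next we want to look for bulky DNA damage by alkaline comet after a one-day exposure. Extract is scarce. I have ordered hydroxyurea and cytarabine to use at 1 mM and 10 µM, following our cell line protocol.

Before spending any extract, find out how little of those two drugs you need. They turn excision repair into persistent strand breaks. However, monolayer concentrations also raise the baseline in differentiated bronchial epithelium, and a similar rise in your cultures could conceal a modest diesel effect.

Center a pilot on 0.25 mM hydroxyurea plus 2.5 µM cytarabine. Include half, twice and four times those amounts, along with a drug-free condition, all delivered basally for 24 hours. The starting point comes from sparse bronchial data from one group, so this check matters for small airway cells.

Use benzo[a]pyrene in place of your extract, at about 0.57 µg/cm² on the washed apical surface, and pair every condition with vehicle. Ethyl methanesulfonate cannot substitute because it produces tails without the drugs.

Adopt a condition with a clear benzo[a]pyrene response and vehicle tail DNA around 20%, at most 30%. The drugs alone should leave barrier resistance and lactate dehydrogenase release essentially unchanged. Finally, test the extracts with and without the drugs, giving each arm a separate vehicle control.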